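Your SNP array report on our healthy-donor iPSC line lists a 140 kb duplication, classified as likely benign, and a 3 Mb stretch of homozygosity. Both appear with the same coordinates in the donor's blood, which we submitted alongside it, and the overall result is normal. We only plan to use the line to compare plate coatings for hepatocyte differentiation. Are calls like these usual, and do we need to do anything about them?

Yes, calls like these are usual, and you don't need to do anything about either. The line is fine to use for your coating comparison.

Healthy people commonly carry small duplications and deletions, and a likely benign 140 kb gain fits that pattern. An isolated 3 Mb stretch of homozygosity is also common, and generally means that both parents passed on the same segment from a distant shared ancestor. They appear on the report because they meet the reporting thresholds.

The main purpose of the array is to catch changes acquired during reprogramming or culture. Both calls have the same coordinates in the blood, so they are part of the donor's own genome and need no confirmation or special monitoring.

Keep the report as your baseline and, if you haven't already, freeze a bank close to the tested passage. Routine checks are enough from there, typically every ten passages or so, or if growth or differentiation changes noticeably. For the comparison itself, seed all the coatings from the same cell suspension in each run, so that passage and starting density don't get mistaken for a coating effect.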